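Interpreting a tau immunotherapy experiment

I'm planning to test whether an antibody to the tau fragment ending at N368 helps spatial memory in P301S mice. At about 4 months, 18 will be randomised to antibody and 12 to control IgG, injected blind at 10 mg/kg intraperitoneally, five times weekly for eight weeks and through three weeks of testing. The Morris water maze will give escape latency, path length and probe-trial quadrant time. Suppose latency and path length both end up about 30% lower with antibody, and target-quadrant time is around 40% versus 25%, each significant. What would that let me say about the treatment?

The first thing to settle is whether the treated mice know the platform's location better or just swim faster. P301S mice develop motor problems with age, and yours will be about 6 to 7 months old at testing, so an antibody that preserved movement could shorten escape latency without helping memory.

If speed were the explanation, however, the treated mice would cover about the same distance in less time. In your scenario, path length and latency both fall by about 30%. Speed is distance divided by time, and 0.7 divided by 0.7 is 1, so the groups are swimming at roughly the same speed. The treated mice arrive sooner because they take shorter routes.

The probe trial supports the same reading. With four quadrants, 25% is chance, so the controls show no preference for the former platform location, while 40% indicates a search concentrated in the right place. Faster swimming alone would not produce that preference. Swim speed therefore does not account for these results.

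Randomisation and blinding protect the comparison, and control IgG accounts for the frequent injections and general exposure to antibody. The unequal group sizes cost a little precision but introduce no bias.

You could say that the antibody against the tau N368 fragment improved spatial learning and memory in P301S mice relative to control IgG. Specifically, treatment begun at about 4 months and continued through testing produced roughly 30% shorter escape paths and times, along with a preference for the target quadrant that control mice lacked.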